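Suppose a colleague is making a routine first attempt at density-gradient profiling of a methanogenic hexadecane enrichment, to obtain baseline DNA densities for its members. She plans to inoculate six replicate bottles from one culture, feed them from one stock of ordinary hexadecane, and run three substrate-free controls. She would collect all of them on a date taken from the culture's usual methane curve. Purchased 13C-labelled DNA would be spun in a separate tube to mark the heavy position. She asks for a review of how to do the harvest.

Taking one date from the usual methane curve is the standard approach, and its weakness appears when some bottles are fed labelled substrate. A methanogenic enrichment can degrade uniformly 13C-labelled hexadecane many weeks later than unlabelled hexadecane, for reasons not yet known. In that design, a shared date can compare different growth stages and yield too little labelled DNA, so each treatment has to be followed and harvested in its own exponential phase.

Her design does not contain that comparison. All six fed bottles receive ordinary hexadecane, which is the substrate that the usual curve describes. The only labelled material is purified DNA that goes into a centrifuge tube after the incubation has ended. It never meets a living culture and cannot delay one.

She can therefore carry out the harvest in the ordinary way.

1. Choose a date within the exponential part of the usual curve, so that the bottles should contain plenty of growing cells.
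2. On that day, measure headspace methane and subtract the mean of the substrate-free controls. This is the routine confirmation that the fed bottles are active.
3. Collect the cells from each bottle by the same procedure, keeping the replicates separate, and freeze the pellets.
4. Extract and quantify the DNA, and load equal amounts from the fed bottles into identically prepared gradients.
5. Spin the purchased marker in its own tube in the same run, then fractionate the tubes and measure the density of each fraction.
6. Profile the community across the fractions to find each member's baseline position.

She has no need for staggered harvests, a second substrate curve or extra months of incubation. Those would become relevant if she later fed the culture labelled hexadecane. For this baseline, the plan is sound, and she should collect all the bottles on her chosen date.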